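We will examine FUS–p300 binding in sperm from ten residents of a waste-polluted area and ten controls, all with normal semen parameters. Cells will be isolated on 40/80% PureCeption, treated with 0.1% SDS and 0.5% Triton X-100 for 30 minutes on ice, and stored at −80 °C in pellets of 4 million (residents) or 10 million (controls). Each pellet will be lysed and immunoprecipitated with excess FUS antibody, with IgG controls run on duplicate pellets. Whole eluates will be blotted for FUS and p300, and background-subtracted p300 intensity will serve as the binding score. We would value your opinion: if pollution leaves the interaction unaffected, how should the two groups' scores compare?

The p300 signal in an eluate depends on how much FUS was captured as well as on how much p300 each FUS carries. Could the groups differ in starting material enough to matter? Here they do by design, since resident pellets contain 4 million cells and control pellets contain 10 million. With antibody in excess and whole eluates loaded, that 2.5-fold difference passes straight through to the blot. Background subtraction and IgG controls address nonspecific signal and cannot correct it.

The authors should immunoprecipitate from equal cell numbers in equal volumes, blot the inputs for both proteins, and express p300 relative to recovered FUS within the linear range of detection. For pellets already stored, they can take 4 million cell equivalents from each lysate at matched concentration.

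As planned, residents should score roughly 40% of the control value even if pollution has no effect, and the gap could easily be mistaken for weakened FUS–p300 binding.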